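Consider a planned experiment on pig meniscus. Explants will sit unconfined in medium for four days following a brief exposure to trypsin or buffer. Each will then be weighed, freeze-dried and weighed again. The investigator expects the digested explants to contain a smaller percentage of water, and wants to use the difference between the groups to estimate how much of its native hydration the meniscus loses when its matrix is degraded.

Define water content as W = 100 × (wet − dry)/wet. Assume that explants randomized from the same animal and region share, on average, a starting value F. Let c be the change during culture after buffer, and t the change after trypsin. The final readings are

V = F + c and T = F + t.

Subtracting gives T − V = t − c, the enzyme's effect within culture. The investigator wants t, however, and a negative difference arises even when t is zero, provided c is positive.

That can happen in the outer annulus of cultured bovine discs, where controls swell and papain-treated tissue stays near fresh. Findings vary among laboratories, and meniscus is another tissue, so check c in a pilot of about five animals.

Separating the terms requires F. Measure it on matched, identically washed explants at day 0. Then

c = V − F and t = T − F.

Calculate these within animal and region, and report both T − V and T − F. Conclude that native hydration was lost only when the confidence interval for t lies below zero.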